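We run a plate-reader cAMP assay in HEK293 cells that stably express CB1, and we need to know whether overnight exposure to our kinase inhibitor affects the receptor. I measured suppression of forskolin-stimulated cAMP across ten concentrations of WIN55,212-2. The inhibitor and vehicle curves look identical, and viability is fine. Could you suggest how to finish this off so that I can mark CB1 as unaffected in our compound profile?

Add two agonists before making that entry. Overexpressing cells often have spare receptors, and a high-efficacy ligand like WIN can conceal a functional loss that matters greatly to an endocannabinoid. Even a matching EC50 does not clear the receptor.

Put full dilution series of 2-AG, THC and WIN on the same plates, with both pretreatments. Start around 0.1–10 µM for 2-AG and 0.01–1 µM for THC, then widen the ranges until you capture the plateaus. The first is the natural ligand. The second is a partial agonist that needs most available receptors and therefore falters sooner.

After converting signals to cAMP, calculate inhibition as 100 × (1 − cAMP with agonist/cAMP with forskolin alone) within each pretreatment. Compare logistic EC50s and maxima. Weaker responses to 2-AG and THC mean reduced CB1 signaling, though not necessarily fewer receptors. If all three match, write “no impairment detected.”

The evidence for such concealment comes from limited neuronal work and is inconsistent between labs, so these plates are also your check on whether it occurs in your line.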